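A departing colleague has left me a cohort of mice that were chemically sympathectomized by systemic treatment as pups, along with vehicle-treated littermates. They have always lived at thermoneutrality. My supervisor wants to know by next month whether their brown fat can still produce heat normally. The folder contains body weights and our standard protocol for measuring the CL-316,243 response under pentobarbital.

Systemic treatment means their cardiovascular nerves are affected too. Anesthetized, they might deliver too little oxygen, and I'd mistake that for faulty fat. The mechanism isn't established, but awake recording avoids the risk.

So each mouse gets an hour and a half to adjust to a 33 °C metabolic cage, saline to show what handling does, time to calm down, and then 1 mg/kg subcutaneous CL. I'll follow expenditure for three hours and compare sustained increases over baseline. I won't attribute a smaller increase to brown fat until I've checked the tissue's own respiration ex vivo.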